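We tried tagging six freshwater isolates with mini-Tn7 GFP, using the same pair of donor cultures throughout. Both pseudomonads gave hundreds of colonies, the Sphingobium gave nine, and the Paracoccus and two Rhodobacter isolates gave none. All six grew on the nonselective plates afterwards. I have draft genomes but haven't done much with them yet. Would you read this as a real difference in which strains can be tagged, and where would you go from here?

I'd read it as a real difference in efficiency under these conditions, but the zeros don't establish that those strains can't be tagged. All four poor performers are alphaproteobacteria, which suggests weaker transfer or poor transposase or marker expression.

Start with the genomes. Compare the last 40 or so bases of glmS, where TnsD binds, with your pseudomonads, and look downstream for resident Tn7-like elements, which can block insertion. Design junction primers too, and check those nine Sphingobium colonies.

Then repeat at tenfold scale, with and without a counterselectable fourth strain carrying the conjugal helper pEVS104. It improves recovery in R. sphaeroides even when the donors already carry RP4, and may help your isolates. Run a replicating plasmid with the same marker alongside. If that also fails, adjust mating medium, ratios and selection, and consider restriction. If only Tn7 fails, particularly in Rhodobacter, pre-express tnsABCD in the recipient from a pBBR1 plasmid, curing it afterwards by unselected growth. For stubborn isolates, use mini-Tn5 GFP and compare several clones for normal growth.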